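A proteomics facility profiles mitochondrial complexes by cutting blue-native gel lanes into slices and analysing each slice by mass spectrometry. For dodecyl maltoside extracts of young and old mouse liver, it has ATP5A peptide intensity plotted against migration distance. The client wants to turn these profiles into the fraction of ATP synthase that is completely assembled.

Most people would divide the holoenzyme peak by total ATP5A intensity. However, slices record what survived electrophoresis. If the true fraction is A and Coomassie G-250 strips F1 from a share d of intact enzymes, the ratio becomes A(1 − d). Evidence for this splitting is qualitative, so d is unknown and could vary with age. Changing detergent cannot establish that it is zero. Remove the dye instead: use high-resolution clear-native PAGE, with 0.05% deoxycholate and 0.02% dodecyl maltoside at the cathode, then slice and calculate again. F1 found only in an extract's Coomassie lane suggests artefact.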